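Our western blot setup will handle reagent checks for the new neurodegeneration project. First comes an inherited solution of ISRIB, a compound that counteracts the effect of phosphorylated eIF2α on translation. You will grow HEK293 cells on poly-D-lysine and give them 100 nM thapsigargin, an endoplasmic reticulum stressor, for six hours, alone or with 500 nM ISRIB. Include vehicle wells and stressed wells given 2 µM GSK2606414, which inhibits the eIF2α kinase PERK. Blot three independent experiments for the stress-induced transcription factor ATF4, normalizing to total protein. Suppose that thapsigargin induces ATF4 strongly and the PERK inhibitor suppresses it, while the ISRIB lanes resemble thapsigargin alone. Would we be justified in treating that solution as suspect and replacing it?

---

My first question is whether good ISRIB could fail under this much stress. It stabilizes the active form of eIF2B, and enough phosphorylated eIF2α can overwhelm that protection, whereas a PERK inhibitor cuts off the phosphorylation itself. The two could therefore disagree without either being defective. But does this dose reach that regime? In HEK293 cells, 100 nM thapsigargin is within the range where ISRIB ordinarily suppresses ATF4 substantially. Some residual induction would be unsurprising, but an unchanged band would be unexpected.

Is there enough compound? ISRIB acts in cells with a half-maximal concentration around 5 to 30 nM, so 500 nM provides roughly a twentyfold to hundredfold margin. Even losing half to serum or plastic would leave it near saturation. No effect would suggest that most of the nominal dose is missing or inactive. ISRIB dissolves poorly and can precipitate from stocks, but that would itself be a fault in the inherited solution.

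Could six hours allow ATF4 to escape inhibition? Its messenger RNA can rise a few fold, but efficient translation still depends on reduced eIF2B activity. The protein has a half-life of under an hour, so six hours spans many turnovers, and the band reflects recent synthesis. With ISRIB present throughout, there is no large preexisting pool to conceal its action.

Might the blot miss a real decrease? With about 20% variation per measurement, three experiments give an uncertainty of roughly 16% on the comparison, against an expected reduction of half or more. The vehicle and PERK inhibitor lanes would also show that the band is inducible, depends on the expected pathway and can visibly fall. Total protein normalization is sound because bulk protein changes little in six hours.

Yes, I am fairly confident that this result would justify treating the solution as suspect. Run the check as described, and replace the ISRIB if that pattern appears.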